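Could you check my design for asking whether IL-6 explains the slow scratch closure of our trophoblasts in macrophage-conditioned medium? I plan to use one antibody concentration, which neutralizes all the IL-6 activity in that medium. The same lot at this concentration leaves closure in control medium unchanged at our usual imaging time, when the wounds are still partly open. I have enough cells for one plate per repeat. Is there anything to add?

Go ahead with your single concentration. An antibody can conceal a rescue when it slows migration itself, as a high dose of anti-CXCL8 plus anti-CCL2 does in Swan-71 scratches. Yours leaves the control unchanged while the wounds are still open, so there is no sign of a lost baseline or a side effect.

Run both media with antibody, with matched isotype and with neither, and image at your usual time. Compare closure with the antibody-free control. If the antibody specifically restores it, count IL-6 as a contributor, and if nothing improves, move to your next candidate.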